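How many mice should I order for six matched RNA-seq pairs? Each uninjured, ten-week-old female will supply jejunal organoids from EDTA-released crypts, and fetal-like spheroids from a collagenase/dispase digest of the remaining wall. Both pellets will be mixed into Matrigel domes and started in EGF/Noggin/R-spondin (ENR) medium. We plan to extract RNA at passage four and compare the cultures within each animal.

Best answer: Baseline differences between mice usually drive this calculation, but your pairing largely takes care of those.

What sets your number is that a plating method meant for active cells is being borrowed for cells that may be dormant. Such cells may need to spread on a surface, perhaps as a signal of injury, and enclosing them immediately could deny them that start.

The explanation is unproven, but duodenal wall digests embedded directly give spheroids from only about one mouse in three, and jejunum may well be similar. You would need around eighteen animals for six pairs, and might blame the gaps on biology.

Let the digest attach on top of gel before you cover it. In a 24-well plate, set 150–200 µL Matrigel per well, add the washed cells in 250 µL liquid ENR, and incubate for an hour at 37°C. Gently remove the liquid, cover with 100–150 µL Matrigel, and let it set. Feed ENR with 10 µM Y-27632, changing to basal medium after 48 hours. The crypts can stay in domes. Most or all mice should then give a pair, so pilot a few to establish the wells needed, and budget for six plus a spare or two.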